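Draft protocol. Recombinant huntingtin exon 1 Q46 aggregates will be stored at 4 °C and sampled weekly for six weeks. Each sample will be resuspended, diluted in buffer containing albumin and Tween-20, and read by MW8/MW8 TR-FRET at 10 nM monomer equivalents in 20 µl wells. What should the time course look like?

Comments. Sticking to plastic is the usual worry, but the albumin and detergent already address it.

More important is that a dilute target is measured without a wash. When signal needs two labels close together and is read against all the unbound label, sparse targets can disappear, probably because too few pairs form. Here the aggregates must bring the MW8 labels together, and counting monomers may overstate their accessible sites. Expect a flat line at blank, which would reveal nothing about storage and could pass for a failed preparation.

This assay detects aggregates only above roughly 40 nM and spans about two log units, although the limit may shift between setups. Picomolar sensitivity belongs to washed electrochemiluminescence with the same pair.

1. Use 3.3 ng MW8-terbium and 33 ng MW8-d2 per 20 µl well.
2. Titrate twofold from a few micromolar to about 20 nM, taking the blank mean plus three standard deviations as the detection threshold.
3. Run the weekly samples high in the proportional region, starting around 500 nM final.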